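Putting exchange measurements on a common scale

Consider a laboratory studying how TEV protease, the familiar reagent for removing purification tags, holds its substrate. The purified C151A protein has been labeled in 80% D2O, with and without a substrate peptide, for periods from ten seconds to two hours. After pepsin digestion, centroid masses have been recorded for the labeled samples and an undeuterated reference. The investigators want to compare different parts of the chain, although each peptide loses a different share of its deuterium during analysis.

These losses are corrected with a maximally deuterated control. Before choosing a recipe, ask whether the protein can hydrolyze peptide bonds. An active protease may cut itself even in concentrated guanidine, possibly because molecules that unfold early are attacked by those still working. Peptides containing its target residues are then missing from the control. The evidence for this is limited, so active proteases are checked by preparing controls with and without an active-site inhibitor.

In this example, alanine replaces cysteine 151, the catalytic nucleophile. The protein binds substrate but cannot cleave it, and the ordinary procedure is appropriate.

1. Dilute the protein into deuterated buffer near neutral pH containing reductant and 6 M deuterated guanidine. Make the final deuterium fraction 80%, as in the labeling reactions.
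2. Incubate for about three hours at 25 °C, allowing normally buried amides to exchange.
3. Quench under the conditions used for the experimental samples, for example pH 2.5 with 2 M guanidine and 20 mM DTT.
4. Use identical digestion, chromatography and instrument settings. The control is useful only if it experiences the same opportunities to lose deuterium.
5. Compare its peptide intensities with those of the undeuterated reference. If signals are missing for this construct, consider aggregation or altered pepsin digestion.
6. Compute percent uptake as 100 × (m − m0)/(mFD − m0), in which m is the labeled centroid mass, m0 the undeuterated mass and mFD the mass in the control.
7. Present any peptide without a usable control value as uncorrected uptake. It can still be compared between the free and bound states.

The corrected values place the different regions of the chain on the common scale that the investigators need.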